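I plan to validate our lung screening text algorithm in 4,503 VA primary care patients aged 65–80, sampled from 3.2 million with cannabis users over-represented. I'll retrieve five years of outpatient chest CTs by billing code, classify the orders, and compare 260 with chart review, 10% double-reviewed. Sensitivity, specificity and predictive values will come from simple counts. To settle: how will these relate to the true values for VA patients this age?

Each selection step can alter the mix of scans as well as supplying them. Oversampling cannabis users also enriches for tobacco smokers, and therefore for screening eligibility. Sensitivity and specificity would shift only if clinicians worded these patients' orders substantially differently, which is unlikely given shared templates and clinics. Predictive values respond to prevalence, but restricting to people with chest CTs already enriches for smokers. As a rough illustration, with 95% sensitivity and 90% specificity, raising the screening share from 25% to 30% moves positive predictive value from 76% to 80%, and negative predictive value by under one point.

Billing retrieval also defines what can be counted. Scans outside the captured records never become false negatives. This limits claims about finding all screening, but does not bias accuracy for classifying retrieved outpatient CTs.

Choosing the 260 could matter more if fixed numbers were drawn from each algorithm category, since enriching for positives inflates raw sensitivity and lowers raw specificity. Nothing described requires that, and a random draw avoids it.

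With a random 260, simple counts should therefore approximate the true values for retrieved outpatient chest CTs in VA patients this age. Sensitivity and specificity should transfer well. Positive predictive value may be a few points high and negative predictive value marginally low, which the known sampling weights can check. Those shifts are likely to be within sampling uncertainty, roughly five points either way for 95% sensitivity based on 75 true screens.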